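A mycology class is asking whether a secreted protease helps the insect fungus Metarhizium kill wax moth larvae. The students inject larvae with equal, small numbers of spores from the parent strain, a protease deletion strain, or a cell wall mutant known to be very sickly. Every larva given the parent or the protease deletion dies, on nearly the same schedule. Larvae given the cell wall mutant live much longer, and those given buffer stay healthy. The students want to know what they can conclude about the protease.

**1. Is the protease dispensable, given that the assay detected the cell wall mutant?**

That does not follow. A dose that kills every larva may let a mildly impaired fungus overwhelm the host just as the parent does. A severe defect can still show, so that control says little about sensitivity to modest ones. The class can report only that no difference was detected at this dose.

**2. What should the students do next?**

They should dilute the parent in threefold steps until a few larvae survive. They should then compare all strains at a dose giving about 90–95% parent mortality and at three times that dose, plating each inoculum to confirm that viable counts match. They need to watch longer, because deaths will come later, and compare each mutant with the concurrent parent by log-rank test at each dose.

**3. What would a difference at only the lower dose mean?**

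If it repeats with independent cultures, it suggests a modest contribution, ideally confirmed by restoring the gene. The mortality target rests on limited bacterial work in flies, so the class must establish its own dose response.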